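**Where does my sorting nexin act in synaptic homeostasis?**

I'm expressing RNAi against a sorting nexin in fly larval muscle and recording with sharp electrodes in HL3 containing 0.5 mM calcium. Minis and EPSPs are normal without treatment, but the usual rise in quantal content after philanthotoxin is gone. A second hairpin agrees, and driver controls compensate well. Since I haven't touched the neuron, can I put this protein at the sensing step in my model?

A flat quantal content arises either when compensation is never triggered or when it is triggered but cannot be expressed in your bath. Your calcium is about a third of the assumed physiological level. Muscle knockdowns with normal baselines can fail completely there and still compensate at 1.5 mM, and a second hairpin won't distinguish these explanations.

So rerun RNAi and control larvae, with and without toxin, at 1.5 mM and the same magnesium. Move to two-electrode voltage clamp, because big EPSPs sum nonlinearly and can conceal deficits. Within each genotype, ask whether treatment increases the ratio of mean evoked to mean miniature current.

If the knockdown recovers, try 0.7 and 1.0 mM to find the transition, which may be sharp. Also incubate with toxin in your low-calcium saline and record straight after exchanging it for 1.5 mM. Full compensation then argues that sensing works and that expression has become calcium-dependent.

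Don't assume recovery, though. The evidence for it comes from a single pathway, and other mutants fail at both concentrations.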